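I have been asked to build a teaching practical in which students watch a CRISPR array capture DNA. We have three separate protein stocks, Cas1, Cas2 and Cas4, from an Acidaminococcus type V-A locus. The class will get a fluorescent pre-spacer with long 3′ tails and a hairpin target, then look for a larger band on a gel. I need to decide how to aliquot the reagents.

One enzyme cocktail would be convenient, but it could leave everyone without a product band. Although Cas1 activates Cas4 in some type I systems, type V-A Cas1 can switch it off, leaving the tails untrimmed. I will therefore supply two tubes. Students will first treat the DNA with about 5 µM Cas4 in DTT-containing buffer for 30 minutes at 18 °C, and only then add Cas1, Cas2 and target at 30 °C. This behaviour is known from just one system, so I will try both orders before class.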